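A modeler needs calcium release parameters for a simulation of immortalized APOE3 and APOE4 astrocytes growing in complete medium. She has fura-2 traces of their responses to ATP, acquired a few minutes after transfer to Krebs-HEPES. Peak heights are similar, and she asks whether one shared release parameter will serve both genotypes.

These traces were acquired without serum, whereas the simulation describes cells in it. A fitted parameter reflects release in serum plus any increase on withdrawal. Within 2-5 minutes, withdrawal boosts release and entry in APOE3 alone, erasing APOE4's roughly 2.5-fold lead in peak height. A shared parameter would build that artifact into every prediction.

It follows that she should fit new traces recorded with 10% fetal bovine serum in both bath and ATP solution, treating saline as a separate condition. Evidence is limited to one cell-line pair, so she should check that five minutes back in serum lowers her APOE3 peaks.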